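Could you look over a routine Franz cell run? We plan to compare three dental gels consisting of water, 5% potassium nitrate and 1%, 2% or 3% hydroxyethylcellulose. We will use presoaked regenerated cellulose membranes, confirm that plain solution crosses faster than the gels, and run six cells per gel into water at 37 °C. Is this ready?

You are comparing different compositions across a surface assumed to be passive, so I checked whether anything could cling to it enough to matter. Even the water-loving dye pyranine reacts more slowly inside lipid vesicles, probably through contact with their walls.

Such interference needs a solute scarce enough for binding to deplete it, or a carrier that can lodge on the surface. Lipid-rich quercetin vesicles probably do the latter on nylon, appearing falsely slow despite a satisfactory solution control. Each such formulation needs its rate, lag and retention compared across membranes.

Your gels contain a freely dissolved salt at about half a mole per litre, with no carrier particles. A thin, essentially uncharged membrane cannot bind an appreciable share of that. Run it as written.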